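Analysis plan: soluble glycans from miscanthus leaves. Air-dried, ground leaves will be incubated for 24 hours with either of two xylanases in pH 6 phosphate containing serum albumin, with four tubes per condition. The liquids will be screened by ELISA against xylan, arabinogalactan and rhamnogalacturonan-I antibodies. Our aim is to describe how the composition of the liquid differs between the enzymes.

The primary analysis will use unheated liquid. With un-pretreated grass, a routine 95 °C stop can erase much of the arabinogalactan and rhamnogalacturonan-I signal, probably through precipitation of protein-bound glycans. Heating all tubes alike would conceal this.

Digests will be iced for 5 minutes, centrifuged (4,000 × g, 15 minutes, 4 °C), filtered cold (low-binding, 0.2 µm) and snap-frozen for storage at −80 °C. Aliquots thawed on ice will be coated at 300 ng of glucose equivalents per well.

Enzyme-only blanks and replicate no-enzyme controls will run alongside. Because the loss rests on sparse evidence and albumin may contribute, additional controls will be heated at 95 °C for 5 minutes. Heated readings will be admissible only for antibody groups whose heated and unheated controls agree within replicate variation. No correction factor will be applied.

To detect digestion during plate drying, clarified control containing soluble xylan will be coated with and without fresh enzyme. If enzyme reduces the signal, only xylan epitopes will be read from heat-inactivated aliquots. Reducing sugars will confirm hydrolysis.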